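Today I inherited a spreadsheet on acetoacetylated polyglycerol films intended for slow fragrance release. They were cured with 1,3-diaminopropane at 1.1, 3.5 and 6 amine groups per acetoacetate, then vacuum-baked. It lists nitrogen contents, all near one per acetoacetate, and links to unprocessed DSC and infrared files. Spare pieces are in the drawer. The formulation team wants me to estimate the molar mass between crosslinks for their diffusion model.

I could count one bridge for every two nitrogens, but that would assign all three films the same network, and I doubt they have it. With a three-carbon spacer, a diamine anchored at one end can close a six-membered aminal on its own enamine. Excess feed should encourage this, and the rings apparently survive baking. I would be counting them as bridges and giving the modelers too tight a mesh.

I need a mechanical measurement, then. I'll measure the rubbery tensile modulus E′ of each spare piece and estimate Mc ≈ 3ρRT/E′, using density ρ and absolute temperature T. That is rough for dense networks, so I'll check the ranking by swelling.

I'll also extract Tg and transition width. A long diamine should give a plateau, but here I expect the 1.1 film to sit highest. Since cyclization is only the likely explanation, I'll search the richer films' spectra for 1739 and 1238 cm⁻¹ bands without the 1714 cm⁻¹ ketone.

The team will get a separate modulus-based estimate for each feed.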